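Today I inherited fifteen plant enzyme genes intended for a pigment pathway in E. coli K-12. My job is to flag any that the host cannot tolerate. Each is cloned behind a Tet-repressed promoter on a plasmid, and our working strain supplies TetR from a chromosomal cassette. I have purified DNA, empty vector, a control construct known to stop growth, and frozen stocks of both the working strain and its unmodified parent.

The natural first move is to spot the working strain with and without ATc and clear whatever grows. But that assumes induction opens the promoter completely. If TetR keeps a partial hold, an enzyme could stay below its harmful level, and neither more ATc nor less repressor guarantees otherwise.

The parent has no TetR, so I can make transformation itself the more sensitive test. I will put equal amounts of all fifteen plasmids into one batch, including empty vector, the inhibitory control and a no-DNA sample. The same preparations go into the working strain without ATc, where normal yields will vouch for the DNA. Those colonies can supply my ATc spots.

My score is colonies per microgram divided by empty vector's in the same host. I will provisionally flag ratios below about 0.01. That guide comes from limited mycobacterial work, so my controls and independent repeats must settle it for E. coli.

A reproducible defect in either test flags the enzyme. Those that transform and grow normally throughout count as tolerated at the expression achieved, once I have sequenced promoter and insert from the parent's transformants.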